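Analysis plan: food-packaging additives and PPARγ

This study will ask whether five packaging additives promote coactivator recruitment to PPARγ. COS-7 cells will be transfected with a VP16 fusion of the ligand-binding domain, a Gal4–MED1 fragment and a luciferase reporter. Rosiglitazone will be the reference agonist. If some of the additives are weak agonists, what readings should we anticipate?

Weak agonists may give small increases, but they could also read the same as solvent. PPARγ partners with RXR, which the planned transfection does not supply. For FXR, another RXR partner, two-hybrid assays in HeLa cells miss SRC1 peptide recruitment by weaker bile acids unless RXR is added, even with Gal4 taking care of DNA binding. Whether PPARγ in COS-7 cells behaves that way has to be checked before flat readings are classified.

A preliminary plate will therefore compare solvent, rosiglitazone and a known weak agonist in the presence and absence of an unfused RXR plasmid, titrated to find the lowest effective amount. All wells will receive the same mass of DNA. Empty VP16 vector with RXR will identify signals that do not require the PPARγ hybrid, and we will assess both baseline and fold change.

If responses are similar in the two arms, the original design will stand. If a PPARγ-dependent response needs the supplement, we will test every additive at a constant RXR dose and report recruitment in the presence of RXR.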